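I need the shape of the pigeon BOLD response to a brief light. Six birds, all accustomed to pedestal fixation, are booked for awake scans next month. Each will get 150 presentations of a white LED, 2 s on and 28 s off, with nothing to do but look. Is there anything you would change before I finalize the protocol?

Yes, pair every flash with a drink. Idle, habituated pigeons fall asleep, probably shrinking the curve you want. Get approval to remove water the night before, then offer about 0.2 ml for 1 s within each flash, unconditionally. Return free water afterward.

The pedestal keeps the skull practically still while the jaw moves. Handle reward activity by recording jaw movements and measuring in the entopallium, since banning water invites sleep. Your curve will still reflect light plus water. Because the gain is unquantified, compare each run's amplitude with its drinking record.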